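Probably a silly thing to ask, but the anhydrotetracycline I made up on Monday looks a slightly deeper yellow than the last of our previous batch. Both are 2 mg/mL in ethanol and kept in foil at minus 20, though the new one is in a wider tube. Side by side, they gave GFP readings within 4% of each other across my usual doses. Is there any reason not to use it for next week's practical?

No, go ahead and use it. Your side-by-side GFP comparison is the test that matters, and agreement within 4% across your usual doses is well within ordinary assay variation.

The wider tube is the likeliest reason for the deeper yellow, since you're looking through more liquid. Keep the stock in foil at minus 20, tightly capped so the ethanol doesn't evaporate. For the practical, hand out small foil-wrapped aliquots so the main stock stays out of the light.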